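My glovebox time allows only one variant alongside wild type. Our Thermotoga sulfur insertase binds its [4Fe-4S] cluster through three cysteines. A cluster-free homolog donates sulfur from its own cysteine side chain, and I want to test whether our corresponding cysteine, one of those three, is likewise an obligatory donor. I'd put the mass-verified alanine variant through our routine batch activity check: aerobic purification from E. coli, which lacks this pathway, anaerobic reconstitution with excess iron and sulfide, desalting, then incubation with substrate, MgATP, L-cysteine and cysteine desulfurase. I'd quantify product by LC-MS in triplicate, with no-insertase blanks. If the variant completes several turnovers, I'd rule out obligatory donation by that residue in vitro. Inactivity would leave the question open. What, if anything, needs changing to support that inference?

The inference requires that the cysteine be absent, that product formation depend on the variant, and that the activity be catalytic.

Mass verification establishes the substitution, and alanine has no sulfur to donate. The host lacks the pathway, so a co-purifying native insertase is not a credible source of activity. The no-insertase blanks account for product formed by the desulfurase or the other reagents, while triplicate LC-MS quantification of several turnovers distinguishes catalysis from a trace reaction.

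The cysteine is also a cluster ligand, so replacing it may prevent reconstitution or disable the cluster. That would cause inactivity whether or not the residue donates sulfur, but inactivity is already treated as inconclusive. An active variant would be informative whatever its cluster occupancy. Likewise, cluster loss during aerobic purification is addressed by reconstitution and could not create a false positive.

The weakest point is the sulfur supply. Desalting may leave protein-bound iron and sulfide, and the desulfurase can generate further sulfide or persulfide. Several turnovers therefore would not identify the immediate donor, and the variant might use a route that wild type does not favour. This would matter for a claim that the cysteine never donates sulfur, or is dispensable in cells. The proposed claim, however, is only that donation is not obligatory in vitro. Whichever source supplies the sulfur, repeated enzyme-dependent product formation without that side chain shows that it need not pass through that residue under these conditions.

Nothing needs changing. The alanine variant should be run alongside wild type as planned, with either outcome interpreted as proposed.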